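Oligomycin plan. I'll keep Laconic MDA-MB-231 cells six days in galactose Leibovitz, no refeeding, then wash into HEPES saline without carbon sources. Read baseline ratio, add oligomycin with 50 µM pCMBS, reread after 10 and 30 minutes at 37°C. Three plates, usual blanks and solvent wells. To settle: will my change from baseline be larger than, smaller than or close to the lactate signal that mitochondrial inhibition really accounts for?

pCMBS blocks lactate export, so any lactate made regardless of oligomycin would also count towards my change from baseline. That would matter in glucose-fed cells with brisk glycolysis. Mine will have spent six days in galactose without refeeding and will have no external fuel during the reading. Pyruvate should arrive slowly from internal stores, and working mitochondria should oxidise nearly all of it, leaving little lactate to trap over 30 minutes. Once oligomycin stalls oxidation, that carbon goes to lactate, which pCMBS keeps where the sensor can see it. At both readings, my change from baseline should be close to the signal that mitochondrial inhibition really accounts for.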